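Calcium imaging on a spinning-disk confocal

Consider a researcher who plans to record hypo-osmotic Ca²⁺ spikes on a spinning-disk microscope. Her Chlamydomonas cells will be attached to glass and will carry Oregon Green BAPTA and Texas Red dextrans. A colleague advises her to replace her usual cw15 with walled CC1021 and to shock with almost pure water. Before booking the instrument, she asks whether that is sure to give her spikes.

Yes, in about half or more of the cells, provided the recording has a signal-to-noise ratio of at least 10. The spikes average only some 6%, so noise must be checked on the confocal. Had she kept cw15, even clean recordings would show none, because that wall-deficient strain gives no detectable response to this shock despite its sensitivity to salt.

She should grow CC1021, perfuse deionized water plus 50 µM CaCl₂ at 3 ml/min, acquire every 200-300 ms, and accept rises over 3% spanning multiple frames in the smoothed, baseline-corrected green/red ratio.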